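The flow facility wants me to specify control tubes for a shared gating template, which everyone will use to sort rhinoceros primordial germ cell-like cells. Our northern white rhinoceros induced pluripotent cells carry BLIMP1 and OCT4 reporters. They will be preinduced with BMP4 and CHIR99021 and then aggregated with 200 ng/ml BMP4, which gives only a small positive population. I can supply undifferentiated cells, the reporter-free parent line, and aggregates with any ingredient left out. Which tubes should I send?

Most people would send aggregates lacking BMP4 as the negative. After our preinduction, though, those may contain the most germ cell-like cells, because further BMP4 can suppress induction. A gate drawn to exclude them would discard real positives in everyone's sorts.

I'll send undifferentiated cells to set the BLIMP1 gate and the reporter-free parent to set the OCT4 gate. Since our induction is weak, I'll also send BMP4-free and usual-dose aggregates from one preinduced batch, label both as test samples, and compare their double-positive cells using those fixed gates.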